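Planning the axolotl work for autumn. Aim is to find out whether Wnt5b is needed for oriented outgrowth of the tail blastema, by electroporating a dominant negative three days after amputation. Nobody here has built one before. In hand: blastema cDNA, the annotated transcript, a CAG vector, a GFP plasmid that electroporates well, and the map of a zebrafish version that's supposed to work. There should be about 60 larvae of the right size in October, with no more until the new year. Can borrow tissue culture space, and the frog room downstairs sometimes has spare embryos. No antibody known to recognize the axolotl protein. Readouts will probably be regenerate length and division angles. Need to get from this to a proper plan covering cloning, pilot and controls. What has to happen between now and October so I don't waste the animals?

The main job before October is to prove that the construct inhibits Wnt5b somewhere cheaper than an axolotl. Otherwise a normal regenerate will tell me nothing.

In the first month, I'll amplify full-length Wnt5b from blastema cDNA and align the protein with the zebrafish version to place the C-terminal truncation. That is only a starting point, because the best cut for Wnt11 can differ between species even with the conserved cysteine kept, and the same may hold for Wnt5b. I'll clone that and two nearby endpoints, one about 12 residues earlier, into CAG, keeping the signal peptide and adding a Kozak sequence and an immediate stop codon. Each, including full-length, gets an untagged version for function and an HA version, which solves the antibody problem. The tag goes just after the signal peptide cleavage site, since extra residues at the cut end may reduce activity. Everything gets sequenced. An in situ on any spare fixed regenerates would show where to aim.

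In the second month, I'll compare protein levels and secretion with full-length in HEK293T cells, then test function in frog embryos alongside the zebrafish version if I can get it, subcloning into pCS2 for RNA and injecting matched doses of 100 pg to 1 ng dorsally. Too much and too little Wnt5b both shorten the axis, so the winner should accumulate well and must also counter full-length Wnt5b in an ATF2 reporter or Dishevelled phosphorylation assay. TOPflash with a canonical Wnt will check for broader inhibition. If nothing passes by September, I'll hold the experiment until the new year and try morpholinos or CRISPR.

With endotoxin-free DNA ready, I'll use 12 larvae for a pilot, starting at about 1 µg/µl with our GFP settings, to check survival, coverage, HA staining and when mitoses peak. The other 48 get randomized by size, 16 each to GFP plus empty vector, dominant negative, and dominant negative plus full-length rescue, with equal total DNA. I'll amputate these only after reading the pilot.

I'll photograph at days 3, 5 and 7, then fix half at peak division and follow the rest to day 14. Angles get scored blind against the body axis, with the animal as the replicate, including GFP-negative neighbors because the protein is secreted. Width and EdU will help separate misdirected growth from less growth. Even a clean result could involve Wnt5a, so naming Wnt5b specifically will need a knockout later.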